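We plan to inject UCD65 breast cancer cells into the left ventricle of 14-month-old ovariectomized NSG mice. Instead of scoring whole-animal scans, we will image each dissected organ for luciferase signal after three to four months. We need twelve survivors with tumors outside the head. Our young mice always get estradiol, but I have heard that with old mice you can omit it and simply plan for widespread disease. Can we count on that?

Yes. UCD65 grows in the body and brain of aged NSG females after intracardiac injection without added estradiol, and it progresses similarly after ovariectomy. Estradiol drives its metastasis in young mice, so extrapolating from them would underestimate your yield. Imaging the organs separately does not change what grows in them.

To derive the group size, follow N injected animals. A fraction s escapes age-related death, leaving N × s. A fraction p of those develops the disease you want, so the expected yield is k = N × s × p. Rearranging gives N = k/(s × p).

About a third will die of age-related causes, making s roughly 0.65. Essentially all survivors will have extracranial growth, making p roughly 1. Your first estimate is therefore 12/0.65, rounded up to 19 mice.

That same p means nearly every animal needs care as a tumor bearer. Inject about 19 without estradiol, monitor head and body signal during life, and set humane endpoints for systemic burden, 15% weight loss, neurological deficits, and trouble eating or drinking.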